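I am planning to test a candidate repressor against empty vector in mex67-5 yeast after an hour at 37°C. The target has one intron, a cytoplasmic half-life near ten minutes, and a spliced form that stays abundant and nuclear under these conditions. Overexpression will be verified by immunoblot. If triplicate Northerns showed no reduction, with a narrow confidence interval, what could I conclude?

A null result against a heavily treated control can mislead, because the treatment may already have used up the room for a decrease. With export arrest, this can happen when the nuclear exosome destroys retained mRNA. Results differ among labs, so the thing to check is how much target survives the block alone.

You have that answer, since your spliced RNA stays abundant. A severalfold fall would be plainly visible, and deleting the exosome nuclease Rrp6 is unnecessary. Six half-lives also leave under 2% of the old cytoplasmic pool.

Go ahead in mex67-5, normalise to SCR1, and compare cultures harvested together. You could conclude that the candidate does not appreciably lower this mRNA during the block, quoting the interval as the limit on any effect.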